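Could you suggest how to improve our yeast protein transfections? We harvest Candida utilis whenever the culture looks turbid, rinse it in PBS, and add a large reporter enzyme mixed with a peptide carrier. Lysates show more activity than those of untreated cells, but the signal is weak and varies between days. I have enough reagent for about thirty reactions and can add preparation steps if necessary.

The activity that Xfect delivers into this yeast depends strongly on suspension buffer and also on growth phase, while removing the wall makes little apparent difference. That holds even for tetrameric β-galactosidase, so the obvious extra step, spheroplasting, would probably waste your reactions.

Use them to compare PBS with salt-free 10 mM MES, pH 6.0, in early-log and mid-log YPD cultures, in triplicate. Take the early cells below OD600 1, and record the density every time. Young cells in MES are the likely winner, at around two to three times the standard PBS signal, although little is known about variation among strains.

Hold everything else constant. Adjust intact cells to 4 × 10⁷ per mL, form complexes for 30 minutes at room temperature, and allow 60 minutes for uptake. Rinse in PBS, digest adhering cargo with 1% trypsin for five minutes at 37°C, and rinse again before lysis.

Your baseline should be cells given protein without peptide. Also measure the enzyme alone in both buffers before crediting any increase to delivery.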